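Under the microscope, some algae from a formalin-fixed coral sample stay golden brown in trypan blue, while others turn blue. All are dead now, yet those alive at fixation reportedly still exclude the dye. We don't know why, but it lets you score viability directly.

Now take the exon junction complex, a group of proteins left on RNA by splicing. You might crosslink it before washing with the strong detergent Empigen. You needn't, because it is locked around the RNA and stays put. In each case, the feature you want withstands a treatment that abolishes much else. Try that thought on a proteomics decision.

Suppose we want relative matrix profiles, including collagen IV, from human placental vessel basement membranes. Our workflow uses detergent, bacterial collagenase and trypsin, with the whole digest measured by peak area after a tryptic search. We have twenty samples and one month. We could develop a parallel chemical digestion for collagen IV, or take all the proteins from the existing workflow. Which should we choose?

Our formalin, or our detergent, is collagenase, which turns helices into fragments that the search won't recognize. What withstands it is the NC1 domain at each chain's end, and that probably supplies a strong signal. The parallel digestion could be our needless crosslinking, bought because we expected too little.

In retinal vessels, collagen IV remains a leading component after these two enzymes, giving roughly 13–21% of matrix peak area. For placenta that is only grounds for suspicion, so try the existing workflow on one sample. Keep the supernatant, verify complete dissolution, and inject 2 µg in triplicate. If collagen IV is prominent and α1 is roughly double α2, take all twenty profiles that way.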